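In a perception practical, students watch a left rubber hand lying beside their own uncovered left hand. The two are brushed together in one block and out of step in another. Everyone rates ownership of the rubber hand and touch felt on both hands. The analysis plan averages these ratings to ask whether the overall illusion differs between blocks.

1. What would a hasty rejection of the average get wrong?

It would assume that pooling always hides effects. That risk arises when matching and wrong-sided models are compared beside a visible hand, because ownership can fall while double touch persists.

2. Does that happen here?

No. Both hands are left hands, and only timing changes. Brushing out of step should lower both ratings.

3. How should the class proceed?

They should average each student's two ratings within each block, as planned, and compare the blocks with a paired t-test.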